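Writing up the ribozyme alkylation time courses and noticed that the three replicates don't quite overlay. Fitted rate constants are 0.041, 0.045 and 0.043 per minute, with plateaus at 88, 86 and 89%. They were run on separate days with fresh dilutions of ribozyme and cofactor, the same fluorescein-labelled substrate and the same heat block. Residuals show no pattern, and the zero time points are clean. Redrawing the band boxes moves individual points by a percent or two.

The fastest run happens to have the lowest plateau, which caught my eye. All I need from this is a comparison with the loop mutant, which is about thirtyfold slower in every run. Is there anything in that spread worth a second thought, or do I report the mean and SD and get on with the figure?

Report the mean and SD and get on with the figure. Your rate constant is 0.043 ± 0.002 per minute and your plateau is 88 ± 2% (n = 3). A spread of about 5% across separate days with fresh dilutions is very good, and the residuals and zero points give no reason to doubt the fits.

The fastest run having the lowest plateau is unremarkable. The two parameters trade off in an exponential fit, so a slightly lower plateau tends to give a slightly higher rate, and your plateau differences are about the size of your band-boxing uncertainty anyway.

For the figure, show all the replicate points with one curve per ribozyme, and say in the legend that the values are the mean and SD of three independently fitted experiments. The mutant's half-life will be around eight hours, so if its time course stops well short of a plateau, state whether you fixed the endpoint or used initial rates. "About thirtyfold slower" is the right precision for the comparison.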